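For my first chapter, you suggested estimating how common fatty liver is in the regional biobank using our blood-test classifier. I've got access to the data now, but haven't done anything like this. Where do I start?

Start by finding out who has liver imaging, because the classifier alone cannot give a dependable prevalence. Correcting its errors assumes that blood results within people with and without fatty liver match ours, and even small differences can masquerade as prevalence changes.

1. Read the data dictionary and confirm that every predictor is there, in the right units and with the right fasting status.

2. Write a one-page plan covering eligibility (ages the classifier was trained on), alcohol and viral hepatitis exclusions, and the cutoff. Use one visit per person.

3. Plot each predictor and count missing values. Use multiple imputation if more than a few percent of people have gaps.

4. Run the classifier unchanged, checking five people by hand.

5. Estimate prevalence from a representative imaged subset, or arrange scans for a random sample regardless of score. About 100 people give ±10 percentage points, and 400 give ±5. Check sensitivity and specificity there too, since clinic figures often transfer poorly.

6. Weight to the region's age and sex distribution, noting that volunteers tend to be healthier.

Without imaging, report only exploratory estimates, using our validation figures and a plausible range in the Rogan-Gladen correction: prevalence equals (fraction flagged + specificity − 1) divided by (sensitivity + specificity − 1). With 30% flagged, 80% sensitivity and 85% specificity, that gives 23%, but 80% specificity gives 17%. Bootstrap the interval, including uncertainty in sensitivity and specificity, though this won't reveal bias from population differences.

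Bring me the participant and imaging counts and predictor summaries before you run the classifier, and we can settle the plan together.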